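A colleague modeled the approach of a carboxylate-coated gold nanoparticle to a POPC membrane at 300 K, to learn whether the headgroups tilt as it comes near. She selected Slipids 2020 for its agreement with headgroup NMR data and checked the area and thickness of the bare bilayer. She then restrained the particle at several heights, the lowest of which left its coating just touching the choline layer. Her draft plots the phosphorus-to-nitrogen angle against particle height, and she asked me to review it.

Picking the release with the best headgroup order is standard practice, and its flaw is that a better headgroup can come with worse chains. For POPC, the 2020 parameters create false differences between paired hydrogens at the top of sn-1 and lose that chain's deeper ester position. A correct area gives no warning. This matters when a solute's depth or contacts are judged against the esters, and such work should begin with the original parameters.

Her particle comes no closer than the choline layer. It never meets an ester, and the angle she reports lies entirely within the headgroup. Her reason for selecting the update therefore holds, and I reviewed the work in the ordinary way.

The first item was consistency of settings. The bare membrane and every particle run should share Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs.

The second was validation of the surface. This means computing S = ⟨3cos²θ − 1⟩/2 for the headgroup and glycerol C–H bonds, with θ taken from the membrane normal, and averaging the absolute differences from NMR. The reference area and thickness should correspond to her simulation temperature.

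The third was the tilt analysis. After discarding equilibration, one measures the angle between each phosphorus-to-nitrogen vector and the outward normal of its leaflet. Lipids beneath the particle are averaged at each height and compared with the bare membrane. Averages over consecutive time blocks supply the uncertainty against which any change is judged.

Her draft followed all three. I suggested one sentence explaining that the release was selected for the headgroups and is less accurate for the sn-1 chain. I requested no ester analysis or reruns with the older parameters, and recommended that she go ahead.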